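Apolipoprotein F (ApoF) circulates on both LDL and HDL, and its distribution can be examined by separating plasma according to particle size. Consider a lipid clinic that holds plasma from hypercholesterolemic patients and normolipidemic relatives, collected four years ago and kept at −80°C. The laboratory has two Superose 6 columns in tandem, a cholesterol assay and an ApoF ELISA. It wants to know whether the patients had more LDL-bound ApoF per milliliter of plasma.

The laboratory must add two peaks together. At −80°C, ApoF slowly leaves LDL and then elutes at about 96 kDa. After four years, the LDL fractions alone will probably read near zero in both groups, concealing any difference. Because the HDL-associated pool at 470 kDa appears stable, the new peak can be assigned to LDL.

Pass the plasma through a 0.45 µm filter, load 250–500 µL and collect 1 mL fractions. Locate LDL by cholesterol and 96 kDa by size standards. Measure ApoF in every fraction from before LDL until past albumin, divide the profile at its valleys, and total concentration times volume within each peak.

**Original LDL-bound ApoF per mL = (LDL-peak ApoF + 96 kDa-peak ApoF) / mL of plasma loaded.**

The 470 kDa peak enters only the recovery check, in which all three peaks should contain about 90% or more of the ApoF loaded. Compare patients and relatives with matching storage times, and report the values as reconstructions. Supporting evidence is limited, so confirm that fresh plasma lacks the 96 kDa peak.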